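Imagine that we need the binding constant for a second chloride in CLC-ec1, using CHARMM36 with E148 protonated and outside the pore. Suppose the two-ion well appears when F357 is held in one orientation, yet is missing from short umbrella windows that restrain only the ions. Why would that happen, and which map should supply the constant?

Ion positions z have probability P(z) = Σ p(r)P(z|r), summed over rotamers r. A restraint selects one term, while short windows substitute their own visits for the equilibrium weights p(r).

The terms differ: F357 χ1 near −160° gives the well, and −70° does not, probably through the coordinating backbone. Free windows may flip too rarely, or the restraint may support an unfavorable state.

So compute both conditional maps and χ1 profiles at each occupancy. Try biasing χ1 and ions jointly for the weights, converging from both rotamers. Take the constant from the weighted P(z).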